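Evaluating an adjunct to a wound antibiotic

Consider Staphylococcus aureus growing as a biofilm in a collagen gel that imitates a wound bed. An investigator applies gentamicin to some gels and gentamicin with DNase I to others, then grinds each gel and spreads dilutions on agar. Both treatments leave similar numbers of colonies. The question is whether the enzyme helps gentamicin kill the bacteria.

These counts cannot settle the matter. Colony-forming units equal N/k, where N is the number of living cells and k is their mean number per colony-forming particle. Grinding can leave clusters intact, whereas DNase may loosen them. Halving both N and k leaves the count unchanged.

The investigator should therefore compare DNase alone with vehicle, where a rise suggests dispersal, and measure clusters in every arm's homogenate. Unequal clustering calls for antibiotic washout and brief digestion of all arms, under conditions verified to be harmless. Equal counts indicate no detectable additional killing only once particle sizes match.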